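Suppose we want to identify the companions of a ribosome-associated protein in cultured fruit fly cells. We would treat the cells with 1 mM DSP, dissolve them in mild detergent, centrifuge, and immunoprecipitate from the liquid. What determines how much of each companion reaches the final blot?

Partner signal scales as total bait × soluble fraction × capture efficiency × partner retained per bait. DSP is meant to raise the last term, but for FMRP in a cultured human line, 0.5–1 mM sharply lowers the second. Treat that as possible in flies.

The soluble fraction is S/(S + P), where S and P are bait signals from equal proportions of supernatant and pellet. Measure it on a reducing blot at zero, 10 µM and 1 mM DSP. A fall with dose means titrating down. Immunoprecipitate at the highest dose that leaves the bait largely soluble.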